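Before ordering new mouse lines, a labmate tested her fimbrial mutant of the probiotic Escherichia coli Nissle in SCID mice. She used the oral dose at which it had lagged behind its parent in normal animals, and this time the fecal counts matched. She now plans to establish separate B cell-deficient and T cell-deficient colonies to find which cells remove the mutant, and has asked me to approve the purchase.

Reusing the established dose is customary, but in a permissive host it can let a poor colonizer catch up, making an attachment defect look like immune clearance. Neither cell type may be responsible.

Before buying, she should compare both strains in SCID mice at that dose and at tenfold steps below it, since evidence from other systems is thin. A confirmed gap where the parent still colonizes reliably shows a defect that needs no adaptive immunity. I would approve if the strains stay equivalent near the parent's threshold and the defect in normal mice emerges with adaptive responses.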